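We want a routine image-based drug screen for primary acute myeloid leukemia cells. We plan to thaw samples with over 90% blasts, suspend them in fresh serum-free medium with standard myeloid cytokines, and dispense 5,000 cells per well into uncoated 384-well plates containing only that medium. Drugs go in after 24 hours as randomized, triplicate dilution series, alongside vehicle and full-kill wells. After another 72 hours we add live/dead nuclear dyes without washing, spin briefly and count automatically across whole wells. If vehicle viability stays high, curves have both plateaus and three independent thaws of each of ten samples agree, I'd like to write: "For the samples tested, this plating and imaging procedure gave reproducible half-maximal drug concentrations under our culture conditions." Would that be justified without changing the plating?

Your readout counts stained nuclei lying in the focal plane, so the first question is whether the plating could make living cells vanish from that count. Blasts attach poorly to uncoated plastic, but you never wash, you spin them down and you image the whole well. Cells that drift to the rim are therefore still counted. Crowding is also unlikely to matter, since 5,000 cells about 10 µm across cover only around 4% of a 10 mm² well floor, leaving room for several doublings.

Dead cells can disintegrate over 72 hours and escape the count, which would inflate percentage viability. They cannot inflate the number of live cells, though, and your vehicle and full-kill wells anchor both ends of that scale. Normal cells could contribute a resistant fraction, but with over 90% blasts they start as a small minority.

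The next concern is whether the cells tolerate four days without serum or stroma. Spontaneous death could masquerade as drug sensitivity, but you supply cytokines, compare against vehicle and make the claim conditional on high vehicle viability. Evaporation and position effects are scattered by randomization, so they would appear as disagreement among replicates, and variable recovery from freezing would appear as disagreement among thaws. Requiring both plateaus keeps the midpoint from being an extrapolation.

Some things could shift the values consistently. Cytokines may alter differentiation, the lack of stroma may remove protection, and hydrophobic drugs may bind to plastic. These would matter if you claimed to predict patient responses or to measure free-drug potency. Your sentence claims only reproducibility for these samples under these conditions, and three independent thaws of each sample test exactly that.

If the results meet your criteria, the sentence is justified as written, and you can go ahead without changing the plating.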